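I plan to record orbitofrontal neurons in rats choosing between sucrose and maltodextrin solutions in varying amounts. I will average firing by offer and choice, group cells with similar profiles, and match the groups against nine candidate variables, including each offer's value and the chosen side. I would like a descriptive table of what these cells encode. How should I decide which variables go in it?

Your table's length is open, so you are also choosing a count. In monkey orbitofrontal cortex, maximising adjusted mutual information (AMI) between clusters and variables, ignoring two-cluster peaks, selects about half as many variables as regression, and different ones. That comparison isn't like-for-like and the true count is unknown, but it is reason to check in rats. Run both methods. Should a claim come to depend on the count, first test both on simulated responses with known variables. For your table, list AMI's best subset at every size and highlight regression's count.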